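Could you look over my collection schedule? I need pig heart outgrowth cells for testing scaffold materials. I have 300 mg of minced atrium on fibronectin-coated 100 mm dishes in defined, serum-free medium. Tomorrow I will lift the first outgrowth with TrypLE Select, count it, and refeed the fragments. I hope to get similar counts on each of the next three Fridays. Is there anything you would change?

I would add fresh fibronectin after every collection, starting tomorrow. A few minutes of TrypLE can leave a dish poorly adhesive, probably by removing its coating. Without serum to supply attachment proteins, emerging cells may clump or crawl back into the fragments, and later counts can collapse even though the tissue is productive. Washing will not restore the surface, and you should not rely on matrix the cells have deposited.

Once the cells are collected, gently rinse away the enzyme. Cover each dish, fragments included, with about 5 mL of 10 µg/mL fibronectin in saline. Leave it for 30 minutes at 37°C, then change to complete medium. Look for spreading cells over the next few days, and collect again near confluence.

This advice rests on sparse experience with human tissue, so pig tissue needs its own test. Divide tissue from several animals by weight among refeeding alone, recoating, and medium containing 10 µg/mL fibronectin. Compare viable cells per milligram and the second count divided by the first before booking your scaffold work.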